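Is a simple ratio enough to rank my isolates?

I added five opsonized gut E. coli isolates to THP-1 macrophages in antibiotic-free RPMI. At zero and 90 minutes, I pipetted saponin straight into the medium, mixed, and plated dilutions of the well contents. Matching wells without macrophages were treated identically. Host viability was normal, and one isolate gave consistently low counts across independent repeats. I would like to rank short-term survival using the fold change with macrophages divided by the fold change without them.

Yes, that ratio suits your experiment.

Low counts become ambiguous when infected macrophages are kept in gentamicin and only the washed cells are plated. Bacteria that leave alive then die in the drug, so an isolate that leaves often appears well cleared, even with normal host viability. That design calls for about two hours without antibiotic, followed by plating of supernatant and lysate, with the interval shortened if timed colony counts or microscopy reveal growth.

Your wells contained no antibiotic, and you lysed the cells in their own medium. Any bacterium that left a macrophage was still alive and in the mixture you sampled, so a separate release measurement would recover nothing that you missed.

Go ahead and divide each 90-minute count by its starting count, then divide by the same quantity from the wells without macrophages. Average the log ratios across independent repeats and rank them, showing confidence intervals. Describe the outcome as net survival over 90 minutes, which reflects uptake, killing and growth together. By that measure, the isolate with the lowest ratio survives worst.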